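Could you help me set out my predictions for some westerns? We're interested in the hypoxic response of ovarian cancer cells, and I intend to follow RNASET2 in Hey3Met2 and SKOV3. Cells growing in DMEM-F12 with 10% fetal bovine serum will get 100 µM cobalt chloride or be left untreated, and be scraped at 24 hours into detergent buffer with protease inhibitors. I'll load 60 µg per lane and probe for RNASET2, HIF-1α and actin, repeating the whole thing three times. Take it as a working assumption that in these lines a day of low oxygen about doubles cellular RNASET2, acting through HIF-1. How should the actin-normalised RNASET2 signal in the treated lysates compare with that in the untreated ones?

Cobalt chloride leaves the oxygen supply intact and stabilises HIF-1α by inhibiting the hydroxylation that marks it for destruction. It also causes some oxidative stress, so could the metal move RNASET2 in a way that low oxygen would not? That would matter most if the hypoxic response depended on a pathway that cobalt misses, or if the dose were badly toxic. Here you are assuming that the response runs through HIF-1, the very pathway cobalt switches on, and 100 µM for 24 hours in serum-containing medium is an ordinary, generally tolerated exposure. There is little reason to expect a side effect large enough to overturn the prediction.

Expect actin-normalised RNASET2 to be roughly twice as high in treated lysates as in untreated ones, in both Hey3Met2 and SKOV3. HIF-1α should be faint or absent in controls and clearly increased by cobalt, while actin stays about level. Set each line's untreated value to 1 within each repeat, and your three treated values should scatter around 2.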